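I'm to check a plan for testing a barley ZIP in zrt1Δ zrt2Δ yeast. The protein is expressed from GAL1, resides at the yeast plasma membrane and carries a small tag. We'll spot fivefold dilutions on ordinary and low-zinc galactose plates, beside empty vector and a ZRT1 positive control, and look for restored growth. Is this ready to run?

A transporter changes concentrations on both sides of its membrane, so I should ask what lies on each side. When both are inside the cell, growth can be hard to read. An ER/Golgi ZIP can even slow this host, probably by releasing too much stored zinc into the cytosol, and then a working protein looks like a failure.

That requires a protein drawing on an internal compartment. This one sits at the cell surface, so its source is the medium, and any zinc it brings in replaces the uptake that the host lacks. Ordinary low-zinc complementation is the right test.

The plan can run as written. I'll match starting densities, confirm that ZRT1 outgrows the vector on low zinc, and take improved growth of the barley ZIP strain there as evidence of zinc uptake.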